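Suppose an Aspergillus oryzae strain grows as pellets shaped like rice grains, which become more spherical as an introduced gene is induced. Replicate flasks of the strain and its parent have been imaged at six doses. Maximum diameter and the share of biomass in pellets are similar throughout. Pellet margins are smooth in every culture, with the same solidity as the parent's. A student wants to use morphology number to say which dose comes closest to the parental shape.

A roughly elliptical pellet with length D, aspect ratio AR and solidity S has area A ≈ SπD²/(4AR). Substituting into MN = 2√A × S / (√π × D × AR) gives MN ≈ (S/AR)^1.5.

It follows that rounding is masked when S shrinks in step with AR, as it can when normal hyphae sprout unevenly from a recovering surface. Here the margins stay smooth and S is constant, so MN varies only with elongation. The student can proceed as intended: average MN per flask and choose the dose nearest its parental control.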